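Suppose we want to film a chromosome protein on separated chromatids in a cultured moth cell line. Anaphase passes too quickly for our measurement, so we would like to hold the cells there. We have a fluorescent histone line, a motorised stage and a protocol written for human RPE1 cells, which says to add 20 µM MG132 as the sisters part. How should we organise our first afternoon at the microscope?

Begin by finding the drug's lag. Dosing at onset suits RPE1 cells, but Drosophila S2 cells need roughly 30–60 minutes' head start, and otherwise simply exit mitosis. Your moth cells might resemble either. So mark many metaphases, dose them together and film them all. For each cell, subtract addition time from anaphase onset time, and plot its fate against that lead. Look for arrest between the leads that allow normal exit and the point where cells stop leaving metaphase. Keep cells in that window, and dose at onset only if it lies near zero.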